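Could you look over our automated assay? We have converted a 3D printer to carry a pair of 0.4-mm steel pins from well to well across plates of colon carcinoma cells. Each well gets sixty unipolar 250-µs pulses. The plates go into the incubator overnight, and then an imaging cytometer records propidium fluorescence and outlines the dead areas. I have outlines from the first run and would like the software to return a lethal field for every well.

The standard pipeline would match each outline to a simulated field, but both inputs may mislead here. Pulses this long can wrap a thin cathode in insulating gas, changing the field unpredictably at both pins. By morning, cell loss and repopulation may have shrunk the outlines, raising the calculated threshold. A robot can repeat these errors very consistently.

Rebuild the head with a 1.2-mm cathode and a 0.5-mm anode at 2.2-mm center spacing. Model that head, your well, and the fill depth at 1 V, sampling 5 µm above the plastic. Pulse in well-buffered medium, aiming for borders 0.3–1 mm from the pin, and schedule staining and imaging 2–4 hours later. Have the software measure from the anode center to the border, at right angles to the line joining the pins, and multiply the modeled field per volt there by the applied voltage.

These remedies have a mixed record across labs. Before running unattended, inspect your strongest train for bubbles, compare staining times in separate wells, and confirm that two voltages yield the same threshold.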